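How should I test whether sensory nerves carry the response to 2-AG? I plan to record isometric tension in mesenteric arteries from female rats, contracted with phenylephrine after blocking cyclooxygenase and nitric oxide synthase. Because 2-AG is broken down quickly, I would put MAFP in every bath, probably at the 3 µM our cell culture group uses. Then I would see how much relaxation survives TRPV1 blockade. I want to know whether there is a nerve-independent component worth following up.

Best answer: Use 30 nM MAFP. That is enough to enhance relaxation to 2-AG in your preparation, and higher concentrations may relax the artery on their own. At 3 µM you could be left with too little contraction to work with. You could also see a fall in tone that survives TRPV1 blockade and mistake it for your nerve-independent component. The size and threshold of this effect haven't been established, so include the control in step 1.

1. Contract two segments with phenylephrine, keeping your usual blockers present. Give one 30 nM MAFP alone and the other matched vehicle. Follow tension for 40 minutes plus the duration of a full curve, and repeat in a few pairs. If tone holds as well as with vehicle, continue. If it falls further, reduce the MAFP and repeat.

2. Assign fresh segments from each rat to vehicle, MAFP, or MAFP with sensory nerve blockade. For blockade, use either 3 µM capsazepine or a 30-minute pretreatment with 10 µM capsaicin followed by washout. Match the solvents across baths.

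3. Incubate for 40 minutes with MAFP at the concentration that passed step 1, or with its vehicle.

4. On a stable phenylephrine contraction, add 2-AG cumulatively from 1 nM to 10 µM.

5. Express relaxation as a percentage of the contraction just before the first addition, and calculate the area under each curve against log concentration. MAFP versus vehicle gives the enhancement, while MAFP with and without blockade gives the nerve contribution.

6. Run anandamide with and without MAFP in other segments as a specificity control. Its response should not be enhanced.

Expect either blocking treatment to remove almost all the relaxation to 2-AG. If it does, conclude that the response runs through TRPV1-bearing sensory nerves. Pursue a second pathway only if substantial relaxation remains beyond the drift in your MAFP-only segments.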